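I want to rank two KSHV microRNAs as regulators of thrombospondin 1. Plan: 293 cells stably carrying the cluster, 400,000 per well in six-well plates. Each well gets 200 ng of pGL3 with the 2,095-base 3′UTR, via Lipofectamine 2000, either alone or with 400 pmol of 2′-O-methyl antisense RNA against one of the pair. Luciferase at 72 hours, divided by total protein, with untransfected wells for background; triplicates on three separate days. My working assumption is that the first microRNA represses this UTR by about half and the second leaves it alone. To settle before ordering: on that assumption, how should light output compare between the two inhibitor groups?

What differs between these wells besides the microRNA being blocked? The obvious thing is the oligonucleotide load. I make 400 pmol roughly 3 μg, about fifteen times the plasmid mass, which could change lipid complex formation, delivery or luciferase expression regardless of the UTR. Dividing by protein corrects for cell mass but not for delivery, so comparisons with plasmid-only wells could mislead.

However, the comparison I need is between two inhibitor groups with the same dose, chemistry and nearly the same length. A general boost or penalty should multiply both and cancel. To erase the expected difference, a sequence-specific side effect would have to favour the second inhibitor by nearly twofold. That is possible, but nothing here suggests it.

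I also wonder whether inhibition will be complete at 72 hours. The dose is roughly 200 nM in 2 mL, these oligonucleotides are fairly stable, and they should enter largely the same cells as the reporter. Incomplete blocking would shrink the gap without reversing it. Repression by the other cluster members should be shared by both groups.

On my assumption, the first inhibitor should give more light per unit protein than the second, approaching twofold with full inhibition and somewhat less with partial relief. I would order both and rank them by that direct comparison. The second group needn't equal the plasmid-only wells, so I would use a scrambled inhibitor and a reporter lacking the UTR before interpreting any rise over plasmid alone as targeting.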